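Prion-infected brain slices are used to test whether drugs protect neurons. Slices from normal mice take months to degenerate, so an endpoint adapted from faster, engineered tissue finds treated and untreated slices equally intact, whatever the drug can do.

Cancer lines given an inhibitor of the enzyme MTAP can also mislead. Some are unaffected at six days, when a fast line responds, but very sensitive at twelve, possibly after a temporary rise in enzyme production. Both assays close before slow responders can declare themselves.

Exercise.

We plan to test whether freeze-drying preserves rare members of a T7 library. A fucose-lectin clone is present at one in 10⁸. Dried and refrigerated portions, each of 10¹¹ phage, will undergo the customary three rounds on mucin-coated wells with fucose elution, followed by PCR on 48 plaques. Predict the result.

Solution. The endpoint is inherited from speedier cases, so late arrival will read as loss. The refrigerated portion resembles the untreated slices: it has to show something before comparison is possible. Expect both portions to be negative, inviting the false conclusion that neither storage method works.

Such clones can enrich only about 15-fold per round, despite multivalent display and sugar elution, probably owing to weak binding and slower growth. Three rounds give one in 30,000, and 10% requires at least six. Schedule eight, sample both portions every round, and judge drying only once the clone is readily found in the refrigerated control.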